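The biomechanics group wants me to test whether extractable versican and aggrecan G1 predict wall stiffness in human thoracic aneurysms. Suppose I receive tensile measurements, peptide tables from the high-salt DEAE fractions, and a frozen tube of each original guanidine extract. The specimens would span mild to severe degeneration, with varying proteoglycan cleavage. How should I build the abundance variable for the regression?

A quick regression on those tables could present a link with cleavage as a link with abundance. In this tissue, high-salt fractions give less G1 signal than their parent extracts, despite concentrating proteoglycans. Chromatography removes versican's cleaved G1 from that fraction, and probably aggrecan's. A heavily cleaved specimen could thus score low while holding plenty of G1. Summing over the whole protein would not rescue me, since stronger G3 signal can cover the gap.

I need new measurements from the frozen tubes. After dialysis into 20 mM HEPES, 150 mM NaCl, pH 7.5, I will deglycosylate an unfractionated portion of each and digest it with trypsin, at 1:10 enzyme to protein, overnight at 37 °C. Then I will group the peptide intensities into 50-residue windows and combine those covering G1, separately for each protein. G3 and whole-protein values will get their own columns.

I will label the existing tables as measurements of the enriched fraction, and fit stiffness against the G1 values from the extracts.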